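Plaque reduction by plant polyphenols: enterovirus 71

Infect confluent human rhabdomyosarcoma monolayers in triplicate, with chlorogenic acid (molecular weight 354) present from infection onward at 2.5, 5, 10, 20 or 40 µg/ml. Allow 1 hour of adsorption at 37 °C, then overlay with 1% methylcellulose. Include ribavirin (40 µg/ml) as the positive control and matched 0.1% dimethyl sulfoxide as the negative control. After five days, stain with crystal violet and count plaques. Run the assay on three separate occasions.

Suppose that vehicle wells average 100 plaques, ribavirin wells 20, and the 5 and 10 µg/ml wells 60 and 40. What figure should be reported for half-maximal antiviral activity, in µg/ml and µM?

Let's start with what we are counting. Crystal violet stains the cells still attached, so a plaque is a hole where infection has spread through a surviving monolayer. If chlorogenic acid did nothing to the infection, we would see about 100 holes at every dose. The solvent is matched, and ribavirin's 80% reduction shows that the assay can register inhibition.

Could we get fewer holes simply because the compound harms the cells? Sick cells can support virus poorly, so we should size that up. Our two bracketing doses are only about 14 and 28 µM, which is modest for chlorogenic acid, whose toxicity in cultured lines generally appears at considerably higher concentrations. To explain our result, it would have to impair the cells enough to prevent half the plaques while leaving a countable sheet after five days. Substantial killing would instead give us thin, patchy or detached monolayers, especially at 40 µg/ml. Subtler damage is possible but is an unlikely explanation at these doses. Uninfected treated wells would document that and supply a selectivity index.

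Now we can do the arithmetic. Against the vehicle count of 100, we have 40% inhibition at 5 µg/ml and 60% at 10 µg/ml. We do not rescale to ribavirin, since it is only a check on the assay. Half inhibition falls midway between the two doses, and on the usual logarithmic axis that is the square root of 5 × 10, or 7.1 µg/ml. Dividing 7.1 mg/l by 354 g/mol gives 20 µM. Linear interpolation would give a very similar 7.5 µg/ml, or 21 µM.

So we report a plaque-reduction IC50 of about 7.1 µg/ml, or 20 µM, with the final value and its interval coming from fitting all five doses in the three runs.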